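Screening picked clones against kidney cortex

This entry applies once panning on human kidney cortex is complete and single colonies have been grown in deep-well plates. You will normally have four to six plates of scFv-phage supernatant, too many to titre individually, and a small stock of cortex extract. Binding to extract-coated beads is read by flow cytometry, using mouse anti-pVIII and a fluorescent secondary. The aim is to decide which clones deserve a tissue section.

A hurried screen can mistake high phage yield for binding. Washing before the primary antibody leaves nonspecifically stuck phage available for staining, so background can climb with titre.

1. Couple extract covalently to 300 nm carboxyl magnetic beads. Verify the coating with antibodies against known kidney proteins.
2. Stain scFv-free phage at 10^8 to 10^10/mL with and without an early wash. Support for skipping it comes from one system, so let the flattest, steadiest background decide. Include a known binder, if available, to reveal dimming.
3. Incubate 40 µL of beads (about 200 ng protein) with 100 µL of supernatant overnight at 4°C.
4. **Add anti-pVIII at 1 µg/mL without spinning, washing or changing buffer.** Shake for one hour at room temperature. This step matters most, probably because unbound phage capture antibody that would otherwise label stuck phage.
5. Spin at 8,000 × g for 10 minutes and wash once in PBS, removing free phage and their antibody.
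6. Stain with secondary at about 4 µg/mL and record the geometric mean of 10,000 events.
7. Provisionally keep clones reaching twice the control average. Titre, sequence and confirm them on sections, because brightness also reflects yield, display and antigen abundance.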